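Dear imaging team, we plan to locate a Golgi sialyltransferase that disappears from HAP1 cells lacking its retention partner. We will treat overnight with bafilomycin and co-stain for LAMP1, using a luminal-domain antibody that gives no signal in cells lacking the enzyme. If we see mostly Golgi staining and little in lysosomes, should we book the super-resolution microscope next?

Dear colleagues, antibody background would be the usual suspect, but your enzyme-null control covers it.

Our concern is a treatment that can affect both the supply of something and its survival, since one endpoint cannot separate them. An inhibitor of amyloid cluster formation, for example, can also inactivate existing clusters, giving a false account of where they came from.

Bafilomycin reaches the Golgi's proton pumps too. Overnight it can preserve an enzyme there, probably by stalling exit, so sharper images could simply make you surer of wrongly excluding lysosomes.

Try fractionation without it. Feed wild-type and mutant cells dextran-coated magnetite for 24 hours, chase for 24, homogenise without detergent and capture lysosomes magnetically. During the chase, give half the dishes E64d, leupeptin and pepstatin A, as digestion may hide delivery in the untreated half. Blot both for enzyme and small fragments, ideally with an endogenous cytosolic tag, which can outlast your antibody's epitope.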